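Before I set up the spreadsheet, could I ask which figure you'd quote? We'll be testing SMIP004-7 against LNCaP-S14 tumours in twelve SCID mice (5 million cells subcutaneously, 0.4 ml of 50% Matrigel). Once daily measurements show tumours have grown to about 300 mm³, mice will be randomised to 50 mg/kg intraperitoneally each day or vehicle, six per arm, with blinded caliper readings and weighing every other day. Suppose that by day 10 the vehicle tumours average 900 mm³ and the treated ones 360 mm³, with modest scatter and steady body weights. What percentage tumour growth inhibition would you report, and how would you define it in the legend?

I can see two figures coming from these numbers. Comparing final volumes gives 1 − 360/900, or 60%. Comparing growth since randomisation gives 1 − 60/600, or 90%. Both conventions are used, but the first includes the 300 mm³ that existed before treatment, so even complete stasis would score only 67%.

Could the treated mice simply have had grafts that were never going to grow? That would require most of the poor grafts to land in one arm. Since the tumours will have demonstrably grown before randomisation, and the controls then triple with modest scatter, I find that very unlikely.

I also wonder about residual Matrigel, given the 0.4 ml inoculum. It could contribute to the starting volume, but the daily measurements establish growth, and any similar, stable residue drops out when I subtract baseline. It would take a large difference in resorption between arms to matter, and I see no reason to expect one.

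I would report 90% tumour growth inhibition, with this legend: "TGI was calculated on day 10 as 100 × [1 − (mean treated volume on day 10 − mean treated volume on day 0)/(mean vehicle volume on day 10 − mean vehicle volume on day 0)], where day 0 is randomisation; n = 6 per group." Use each arm's actual baseline in the spreadsheet, and give the final volumes too (360 versus 900 mm³, T/C 40%). I would describe this as near-stasis, since the treated tumours still grew by 20%.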